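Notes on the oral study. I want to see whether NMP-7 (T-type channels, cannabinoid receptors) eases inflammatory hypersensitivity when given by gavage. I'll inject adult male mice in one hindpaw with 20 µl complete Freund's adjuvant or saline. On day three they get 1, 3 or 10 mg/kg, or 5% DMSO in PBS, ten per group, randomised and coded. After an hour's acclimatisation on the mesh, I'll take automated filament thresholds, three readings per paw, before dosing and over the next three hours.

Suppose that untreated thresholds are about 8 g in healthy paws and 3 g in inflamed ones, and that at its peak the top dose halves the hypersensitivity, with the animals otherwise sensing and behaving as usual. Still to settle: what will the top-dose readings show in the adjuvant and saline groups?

The hypersensitivity is the gap between healthy and inflamed thresholds, which is 8 minus 3, or about 5 g. Halving it restores about 2.5 g, taking the inflamed paw to about 5.5 g. A saline-injected paw has no such gap to close, so it would shift only if the drug also dulled normal sensation or slowed the response.

Sedation comes to mind with a compound acting on cannabinoid receptors and T-type channels. The automated filament keeps increasing its force until the paw lifts, so a drowsy or clumsy mouse would register a higher threshold without any pain relief. That would require impaired alertness or movement at 10 mg/kg, and it would tend to raise readings in healthy paws too. Here the animals otherwise sense and behave as usual, so there is no delay to add to the predicted values. Gavage, handling and repeated testing are shared with the vehicle groups, whose injected paws should remain near 3 g after adjuvant and 8 g after saline.

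At the top dose, then, the adjuvant-injected paws should rise from about 3 g to a peak of about 5.5 g, falling back as the drug wears off. The opposite paws of those mice should stay near 8 g. In the saline group, both paws should read about 8 g before dosing and throughout the three hours, matching their vehicle controls.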